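Cells do not wait for an experiment to begin before responding to what we do to them. Replating MC3T3-E1 bone precursors activates a stress signal, Xbp1 splicing, for several hours, possibly through membrane tension. Subtracting an untreated control may not repair the measurement, because handling and treatment need not contribute independently.

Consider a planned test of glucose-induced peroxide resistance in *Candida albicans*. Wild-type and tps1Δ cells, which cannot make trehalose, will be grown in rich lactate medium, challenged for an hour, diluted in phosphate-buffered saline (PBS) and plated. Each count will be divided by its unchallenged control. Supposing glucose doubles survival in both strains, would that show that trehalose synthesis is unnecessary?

Again, a control is being trusted to remove the effects of handling, although treatment may change those effects. Dilution takes the place of replating. If d is the fraction surviving dilution, measured survival equals true survival × d(stressed)/d(unstressed). Should glucose double that ratio of fractions, the mutant would appear twice as resistant with no real protection.

The conclusion would be unsafe, because tps1Δ cells lose viability within 20 minutes in PBS, apparently through hypoosmotic shock. Replated cells recover with time, but dead yeast cannot, so the liquid must change. Dilute both strains in 1 M sorbitol, checking recovery against growth medium for every treatment. Use prototrophic strains and lower peroxide doses for the mutant. Under these combined conditions glucose does not protect it, although the difference cannot be assigned to diluent alone.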